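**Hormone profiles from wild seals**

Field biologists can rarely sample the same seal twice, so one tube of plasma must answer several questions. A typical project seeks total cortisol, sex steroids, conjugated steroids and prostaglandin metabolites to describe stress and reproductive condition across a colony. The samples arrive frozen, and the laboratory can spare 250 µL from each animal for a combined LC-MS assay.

Each peak comes from the molecules that remain in solution after plasma proteins are removed. Many hormones travel on those proteins and can be discarded with them. Pretreating with phosphoric acid may depress recovery further. A short proteolysis improves it, probably by freeing hormones before the pellet forms.

Mix the aliquot with internal standards, then with 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M CaCl2. Agitate vigorously at 37 °C for 15 minutes. Only then precipitate, using 125 µL of 0.1 M ZnSO4 and 250 µL of chilled methanol. After cold centrifugation, add three parts water to five parts supernatant. At this strength, about 25% methanol, 10 mg of conditioned HLB retains the panel. Rinse with water followed by 5% acetonitrile, and collect in acetonitrile. MTBE extraction is a poor substitute because it leaves conjugates behind.

Support for digestion is limited, and binding proteins differ among species. Before using irreplaceable samples, split a seal plasma pool and compare raw endogenous signals with and without enzyme. Parent prostaglandins would require separate stability checks at 37 °C.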